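Can a molecule be repaired by cutting more off it? Structural biologists shortening an RNA sometimes find that the natural fold disappears at intermediate lengths and returns in a smaller piece. Strands from severed helices probably pair in the wrong places until they too are removed.

A receptor's outer portion can also reach the surface of yeast poorly until a short water-repelling stretch is trimmed away. That stretch probably makes it aggregate inside the cell. Both molecules are held back by something the experimenter has kept.

**Exercise**

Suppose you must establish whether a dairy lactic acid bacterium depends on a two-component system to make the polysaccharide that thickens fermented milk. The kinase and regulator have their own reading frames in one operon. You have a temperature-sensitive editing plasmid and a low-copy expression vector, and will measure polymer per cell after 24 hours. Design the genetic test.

**Solution**

The target has separable parts, and removing only some can leave a disruptive residue. Here either signalling protein, deprived of the other, could be the counterpart of the stray strand or sticky stretch. The resemblance is one of pattern, as the proposed mechanism in bacteria is phosphate passing between the wrong partners. Low yields would then be misread as dependence on the system. Whether this organism behaves that way needs testing.

Base the verdict on a strain lacking both genes, because it can be normal when the two single mutants share a defect, even one that complementation cures. Make all three deletions unmarked and in frame. Restore the missing genes at near-native expression, give the parent and mutants empty vector, and measure them together. Conclude that normal production needs the system only if the double makes less polymer and the two genes together restore it.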